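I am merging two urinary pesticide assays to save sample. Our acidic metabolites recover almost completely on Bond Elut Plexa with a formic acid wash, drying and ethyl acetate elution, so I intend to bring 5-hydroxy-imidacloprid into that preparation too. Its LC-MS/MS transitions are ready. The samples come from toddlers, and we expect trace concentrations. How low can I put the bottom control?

That depends chiefly on how much survives the cartridge, which your acids cannot tell you. With those solvents, be prepared to lose most of this polar neutral on Plexa, although Oasis HLB can return essentially all of it. Simply swapping is risky too, because HLB can lose about nine tenths of some phenolic acids. These are rough expectations from sparse evidence.

Test both cartridges side by side with the merged panel. For each, take one urine pool through as blanks, triplicates spiked at the start and triplicates spiked after elution. The early-to-late area ratio gives recovery. Use labeled analogs where there is background.

Keep the flow-through and wash to detect poor retention, and elute again with methanol to detect material left behind. Let those fractions guide any solvent changes. If nothing serves every compound, choose for those needing the lowest limits and assign matching labeled standards to the poorly recovered ones.

Only then place the bottom control, allowing for recovery times matrix factor (late spike area divided by solvent standard area) in dilute and concentrated urine, and verify its precision.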